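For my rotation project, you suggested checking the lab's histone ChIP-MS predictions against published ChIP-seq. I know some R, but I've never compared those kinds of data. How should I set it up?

Reduce each ChIP-seq dataset to one number per protein, then compare that with its ChIP-MS score. For enhancer versus promoter predictions, I'd use the fraction of peaks at promoters.

Download peak files from ChIP-Atlas, Cistrome or ENCODE, matching cell type and genome build, and include proteins across the whole score range. Define promoters as within 1 kb of a start site, and enhancers as H3K4me1 peaks over 2 kb away that lack H3K4me3. Import with rtracklayer, remove blacklisted regions, and count with overlapsAny on the GRanges objects.

Plot promoter fraction against the MS log ratio and report Spearman's correlation, with and without Polycomb subunits. In embryonic stem cells at least, these spread around repressed promoters with similarly low H3K4me3 and H3K4me1 and can get false enhancer calls, so inspect both marks across their domains. Repeat using each dataset's strongest 5,000 peaks, since weak peaks skew distal. Try one known promoter factor and one enhancer factor first. If few proteins have data, show signal heatmaps instead.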